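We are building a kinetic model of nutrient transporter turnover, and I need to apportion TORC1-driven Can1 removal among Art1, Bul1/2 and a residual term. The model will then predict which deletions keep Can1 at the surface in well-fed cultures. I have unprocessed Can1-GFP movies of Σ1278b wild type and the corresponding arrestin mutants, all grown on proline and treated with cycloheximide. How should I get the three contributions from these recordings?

Record a new series on ammonium before fitting. With proline-grown cells, cycloheximide drives Can1 inward even when Art1 and both Bul proteins are absent. Your residual term would absorb that response, and the model could predict that deleting BUL1 and BUL2 achieves little. On ammonium, those deletions essentially eliminate it.

Prepare prototrophic strains in pH 6.1 minimal medium with nitrogen from 10 mM ammonium sulfate alone. Arginine, lysine and histidine must be absent, or they may inflate the Art1 term. Express Can1-GFP on galactose, add 3% glucose, wait an hour, and follow cells for three hours with and without 50 µg/mL cycloheximide. Track mean membrane signal divided by mean internal signal, and estimate each contribution from how much the deletion reduces its decline.

Treat these as net effects, because cycloheximide may also slow recycling. Fit the old movies separately, which will also test the sparsely documented proline behaviour.

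To model a transition out of poor nitrogen, add ammonium to proline-grown ypt6Δ cells, where Bul-dependent uptake is visible because the return route is blocked.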